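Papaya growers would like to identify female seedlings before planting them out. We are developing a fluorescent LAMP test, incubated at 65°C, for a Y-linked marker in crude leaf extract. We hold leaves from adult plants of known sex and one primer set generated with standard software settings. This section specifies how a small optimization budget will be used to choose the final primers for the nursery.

The main variable will be the length of the stem-forming segments, F1c and B1c. Software favors 20-22 nt and a Tm near 65°C, yet considerably shorter stems often amplify sooner or give less background. Background matters here because it would make female seedlings appear to carry the marker.

Both segments will lose bases from their 5′ ends, giving four FIP/BIP pairs with stems near 17, 15-16, 14 and 12 nt. Their stem-only nearest-neighbor Tm values should be roughly 57, 52, 47 and 40°C, with AT-rich stems left longer. All other primer regions will remain fixed, and full inner primers will be checked closely for dimers.

Each pair will receive replicate positive and template-free reactions lasting 90 minutes. Ranking will be first by the worst template-free reaction and then by time to threshold. We will not interpolate between lengths, because performance varies unevenly. Background in every pair will prompt a change of target site.

These lengths have not been widely validated, so acceptance requires about 20 negatives, including female extracts, and a dilution series in leaf extract.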